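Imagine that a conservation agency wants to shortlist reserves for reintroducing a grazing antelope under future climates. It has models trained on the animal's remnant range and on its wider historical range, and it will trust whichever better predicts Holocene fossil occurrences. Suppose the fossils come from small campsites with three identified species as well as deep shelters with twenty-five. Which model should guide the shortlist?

Look at that spread, from three species to twenty-five. Someone will propose throwing out the campsites, since failing to find an antelope there hardly proves it was absent, and they will expect sharper discrimination.

Yet when hartebeest hindcasts are scored against Holocene African fossils, that move lowers specificity, AUC and the true skill statistic. Presence-focused scores tend to climb, and the differences among training datasets remain. For another antelope, regard such a decline as possible. The agency could lose faith in a useful model without one prediction having changed.

Here is what you do. Fix thresholds on modern data, freeze the hindcasts, and match fossils to all the time slices their dates overlap. Score every site. Then peel away the poorest in stages, initially aiming for a minimum of five to ten species, and compare the models at each stage. Show prevalence, because its rise alone can flatter precision.

Hand the agency the whole series, unfiltered scores included. Build the shortlist from the model that keeps its lead, and carry both forward if they trade places.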